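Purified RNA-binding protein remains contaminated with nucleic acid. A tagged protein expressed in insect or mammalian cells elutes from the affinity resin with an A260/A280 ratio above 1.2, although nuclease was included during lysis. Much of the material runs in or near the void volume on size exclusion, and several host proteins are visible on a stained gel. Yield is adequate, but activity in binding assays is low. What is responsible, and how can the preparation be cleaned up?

The protein is most likely still bound to host RNA. Pure protein has an A260/A280 near 0.6, and nuclease cannot readily reach the stretches your protein protects. That RNA links it to other copies and to host proteins while occupying its binding site, which explains the void peak, extra bands and low activity together.

I would strip the RNA with salt during the next purification:

- Lyse in 0.5 to 1 M NaCl with 5 to 10% glycerol, a reducing agent and protease inhibitors, then clear at 30,000 g or more for 30 minutes.
- Match the nuclease to the buffer. Benzonase needs 1 to 2 mM magnesium and loses much of its activity above about 300 mM salt, so use a salt-tolerant nuclease here.
- Wash the affinity resin slowly with 10 to 20 column volumes of 1 M NaCl, if the resin tolerates it, until A260 reaches baseline. This is usually the most useful change.
- Dilute the eluate to 100 to 200 mM NaCl just before loading onto heparin, then elute with a gradient to 1 to 1.5 M. Heparin competes for the RNA-binding surface.
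- Finish with size exclusion in 300 to 500 mM NaCl, pooling included fractions with ratios around 0.6 to 0.7.

If RNA persists, try precipitating it with polyethyleneimine at 0.05 to 0.2% in 1 M NaCl. Pilot this on a small sample to check that your protein stays soluble, and remove residual polymer, for example by ammonium sulfate precipitation of the protein. Avoid RNase A if possible, because traces can destroy your assay probe.

For a quick diagnosis, rerun some existing material on size exclusion in 1 M NaCl, monitoring both wavelengths. A later protein peak with a lower ratio supports RNA bridging. A persistent void peak with a low ratio suggests protein aggregation, so try a lower concentration, an MBP fusion or trimming disordered regions. Before measuring binding, incubate the final protein with your probe and check on a denaturing gel that the RNA stays intact.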